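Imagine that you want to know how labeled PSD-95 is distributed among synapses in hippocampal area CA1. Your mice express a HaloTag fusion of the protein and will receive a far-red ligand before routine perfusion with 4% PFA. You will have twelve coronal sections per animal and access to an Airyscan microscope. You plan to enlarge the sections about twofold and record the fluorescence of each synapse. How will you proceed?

**1. Casting the right gel matters most. How is it done, and which usual step can then be dropped?**

Anchor lightly, using 0.033 mg/ml acryloyl-X in PBS for 1 hour. Transfer to PBS containing 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml APS, 2 mg/ml TEMED and 20 µg/ml 4-hydroxy-TEMPO, and shake on ice for 30 minutes. Polymerize in a chamber for 1 hour at 37°C, trim, and give three 1-hour washes in pure water.

The tissue expands about twofold with no visible cracks, so the usual protease or hot SDS treatment is surplus. Omitting it is intended to spare the dye, although neither loss with softening nor complete retention without it is established in this gel.

**2. How are the gels mounted and imaged?**

Lay each flat in a glass-bottom well, beneath a coverslip secured with silicone grease. Should gels drift, precoat the wells with 0.2 mg/ml poly-L-lysine containing 1:500 Photo-Flo. Collect Airyscan stacks through a 40×/1.2 water objective at 57 × 57 × 230 nm per voxel, which suffices for single-synapse measurements.

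**3. What must you see before committing all twelve sections?**

You must see one spare succeed, because findings vary among labs. In a recipe richer in acrylate, crosslinker and anchor, unsoftened brain typically cracks or deforms in water, and nobody knows why the two differ.

Image the spare before and after expansion, compare distances between landmarks, and search for cracks and warping. Expect the dye to be about eightfold more dilute, so assess loss by summing background-subtracted fluorescence over the same volume of tissue. Measuring synapse shapes would require separate validation of nanoscale evenness.

If you find damage or distortion, hold the other sections, review recipe, fixation and thickness, and pilot any change. If signal is faint, review labeling and imaging instead of softening. If the spare is whole, uniformly doubled and bright enough, expand the others unsoftened.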